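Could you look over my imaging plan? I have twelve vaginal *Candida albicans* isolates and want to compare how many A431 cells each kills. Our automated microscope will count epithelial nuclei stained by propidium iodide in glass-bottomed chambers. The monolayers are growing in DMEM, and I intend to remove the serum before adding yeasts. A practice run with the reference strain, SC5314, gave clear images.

Change the infection medium to serum-free, phenol red-free RPMI-1640. Killing depends on hyphae, which most vaginal isolates form poorly in serum-free DMEM. SC5314 filaments unusually readily, so it can give convincing images while your isolates falsely look harmless.

Use RPMI for both the chambers and the yeast suspensions, add one yeast per 100 epithelial cells, and image after 24 hours. These conditions come from enzyme-release assays, so first try a few isolates on your microscope. Look for hyphae and for dead-cell counts reproducibly above those in uninfected chambers.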